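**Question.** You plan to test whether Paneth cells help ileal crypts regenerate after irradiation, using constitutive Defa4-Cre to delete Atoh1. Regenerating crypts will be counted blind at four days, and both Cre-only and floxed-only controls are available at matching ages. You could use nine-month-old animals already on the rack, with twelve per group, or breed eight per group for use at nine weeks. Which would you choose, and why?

**Model answer.** Toxicity from Cre itself is a common concern, but the Cre-only controls would reveal it in either design.

The choice turns on whether one marker identifies the same cells at both ages. Exclusivity demonstrated in one biological state need not hold in another, and the named population then receives credit for whatever else is selected. Thus O4, a standard marker of the myelin-forming lineage, also appears on incompletely reprogrammed fat stromal cells and inflates estimates of conversion. Here the driver does the selecting. If its effects widen with age, altered regeneration could be ascribed to Paneth cells when several lineages are responsible. A larger group would merely make that misattribution more convincing.

For this cross, the phenotype does widen. From roughly six months, expect goblet and enteroendocrine cells to be depleted along with Paneth cells in the small intestine, although the colon keeps its secretory lineages. This is a qualitative finding from TNF-overexpressing mice, and its onset is unknown.

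I would therefore breed the younger cohort. In unirradiated nine-week-old siblings, I would stain for lysozyme, MUC2 and chromogranin A, and compare counts per crypt-villus unit with controls. I would make a Paneth-specific claim only if the first population was lost and the other two were preserved.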